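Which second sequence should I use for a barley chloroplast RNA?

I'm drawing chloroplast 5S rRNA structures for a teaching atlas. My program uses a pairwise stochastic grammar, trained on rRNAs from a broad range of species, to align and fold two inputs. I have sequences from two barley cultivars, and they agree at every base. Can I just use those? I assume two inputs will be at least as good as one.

With those inputs, you are better off folding one alone. Grammars trained across species can learn to associate conservation with pairing. Your cultivars match in loops as well as stems, so the drawing may acquire spurious pairs. Compared with the parent single-sequence grammar, expect to capture about as much of the true structure, with precision (PPV) as much as ten points or so lower.

Better still, find a homolog about 55–80% identical to yours, perhaps among algal plastids or cyanobacteria. That can improve both measures substantially. Other cereals will probably be too close, as the sensitivity benefit mostly vanishes above 90%.

The evidence comes from a narrow range of cases, and the explanation is likely but unproven. To check your program, train both grammars on the same data and fold some known structures alone, against themselves, and against diverged partners. For the target only, compute sensitivity as correct/reference pairs and PPV as correct/predicted pairs. The warning sign is that self-pairing lowers PPV while sensitivity barely moves.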